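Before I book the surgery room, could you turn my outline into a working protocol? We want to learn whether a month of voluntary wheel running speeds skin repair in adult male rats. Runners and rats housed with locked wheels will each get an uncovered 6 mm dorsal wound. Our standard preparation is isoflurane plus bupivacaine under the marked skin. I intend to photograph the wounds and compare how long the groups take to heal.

The usual approach is to inject every animal alike and trust the drug's effect to cancel, but that fails if the groups respond to it unequally. In mouse punch wounds, local bupivacaine slows the first five days or so of closure and can hide a real genotype difference. The wounds still finish on schedule, so healing time gives no warning.

This is known from one knockout comparison in male 129 mice, and labs differ in what they find with the drug. For exercised rats, treat masking as possible and plan as follows.

1. Take bupivacaine out of the main comparison. Keep the isoflurane and inject sterile 0.9% saline at the site. This matters most, because extra photographs cannot restore a difference that a drug has suppressed.
2. Settle pain relief and monitoring with your veterinarian, and apply them equally. Don't assume that a substitute analgesic is neutral for healing.
3. Match runners and sedentary rats for strain and age, and wound them in the same sessions.
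4. Include extra sedentary rats, randomised concurrently to your standard bupivacaine injection or saline, to check the drug in your model.
5. Photograph every wound at a fixed distance immediately after surgery and daily until closure. Have someone unaware of the groups divide each area by its day 0 value.
6. Calculate each rat's area under the curve for days 0–5 by adding the values for days 1–4 to half the values for days 0 and 5. Analyse the full course separately.

If rats behave like those mice, the drug group in step 4 will have larger early wounds, and you should remove the injection from your standard wound protocol. Closely matching curves would make masking less likely without excluding it. With either result, answer your exercise question from runners and sedentary rats wounded without bupivacaine, starting with days 0–5.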